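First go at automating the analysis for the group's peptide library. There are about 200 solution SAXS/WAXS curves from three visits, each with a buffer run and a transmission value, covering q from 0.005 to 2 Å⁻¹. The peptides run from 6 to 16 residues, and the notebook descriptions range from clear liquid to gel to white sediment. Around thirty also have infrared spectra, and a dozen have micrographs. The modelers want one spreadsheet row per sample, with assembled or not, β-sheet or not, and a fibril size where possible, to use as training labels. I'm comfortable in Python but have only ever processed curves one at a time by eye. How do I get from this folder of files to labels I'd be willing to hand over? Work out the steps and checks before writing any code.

Build a pipeline that scores assembly and β-sheet separately as yes, no or uncertain, and validate it on samples you've labeled by hand.

Start with a manifest linking each curve to its buffer, visit, concentration and conditions. Normalize by transmission and exposure unless already done, subtract, and compare buffers and any repeats across visits. Flag negative stretches and water-peak residuals near 2 Å⁻¹.

For assembly, use low-q intensity per concentration against that expected for monomer, plus the log-log slope (about −1 for rods, −2 for ribbons). For β-sheet, fit a peak near 1.34 Å⁻¹ on a local baseline, requiring roughly three times its uncertainty and survival when the buffer scale shifts by 1%. Sediment with a blank curve is uncertain, since it may have missed the beam.

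Some β-sheet fibrils pack so that this peak is absent, so call no only where infrared shows no β-sheet, or the sample is unassembled at a concentration where fibrils would be detectable. Record other peaks too: one near 6 Å may be sheet stacking, though it proves nothing alone. Assembled samples lacking the usual peak stay uncertain until checked by infrared under matched conditions, where a strong, narrow band near 1620 cm⁻¹ means yes.

Report only cross-sectional size, from a cylinder or ribbon fit in SasView where the shape supports it. Fibril lengths will generally exceed your q range.

Tune thresholds on about 30 varied curves, freeze them, then test against the infrared samples and micrographs. Review a plot of every sample, which takes an afternoon, and check that labels don't simply track visit, or uncertain ones peptide length. Hand over labels with their scores, conditions and flags, and tell the modelers to exclude uncertain labels and split training and test sets by peptide.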